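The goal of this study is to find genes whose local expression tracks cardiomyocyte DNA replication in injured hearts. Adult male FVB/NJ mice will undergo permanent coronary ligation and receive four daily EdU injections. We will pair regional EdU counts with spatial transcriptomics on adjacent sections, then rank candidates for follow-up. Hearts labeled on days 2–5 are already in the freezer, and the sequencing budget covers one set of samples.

The natural first move is to sequence the banked hearts. However, first-week cardiomyocyte labeling is about a tenth or less of the peak around days 12–15. Most regions would score zero, and the ranking would largely reflect counting noise or misidentified interstitial cells.

We will therefore prepare new animals, inject 200 µg EdU intraperitoneally daily on days 12–15, and harvest on day 17. Because evidence for this window is sparse, we will check flanking windows histologically before sequencing, holding dose and harvest delay constant.

Each region's index will be the percentage of Tnnt2 intronic probe-positive nuclei that contain EdU. Peak values are only around 0.5% in border tissue and 2% in the infarct. We will pool fields within each animal's zones to reach about 5,500 and 1,300 nuclei, respectively, giving roughly 20% counting error.

Genes will be ranked by association with this index across animals, within each zone. Candidates will be described as regional correlates of recent DNA synthesis, without any claim about cell division.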